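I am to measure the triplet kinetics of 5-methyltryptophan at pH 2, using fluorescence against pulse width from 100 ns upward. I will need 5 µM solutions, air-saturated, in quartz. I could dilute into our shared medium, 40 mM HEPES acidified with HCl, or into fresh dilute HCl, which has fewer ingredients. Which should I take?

The pH is identical, but the media differ in how readily protons can change hands. If excitation upsets a balance between dim and bright forms, sluggish readjustment adds a transient of its own to the one I want.

Ordinary tryptophan in bare acid brightens across 0.5–10 µs and obscures its triplet, probably through light-driven carboxyl deprotonation. My analogue has the same group, so plain HCl might make its triplet look too small. That is only a suspicion for this compound.

I will take the HEPES medium. At 40 mM it all but removes tryptophan's rise, far below its usual buffering range, apparently through faster proton exchange. To see whether that carries over, I will blend the two media to give 0, 10, 20, 30 and 40 mM at pH 2 and record each at full irradiance. I will trust the fit if the last two curves coincide and neither rises.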